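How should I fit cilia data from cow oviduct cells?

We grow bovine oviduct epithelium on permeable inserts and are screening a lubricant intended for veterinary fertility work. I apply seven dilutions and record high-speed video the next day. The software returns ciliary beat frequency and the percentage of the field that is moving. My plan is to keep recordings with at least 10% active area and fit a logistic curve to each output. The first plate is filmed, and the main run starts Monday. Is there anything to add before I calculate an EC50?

Best answer: Add an independent test of whether each filmed insert is alive. Your filter and your frequency come from the same pixel fluctuations, so both can look respectable over dead epithelium, possibly because debris or shed cells move. That can flatten the curve and make the lubricant look too safe.

On Monday, collect basolateral medium for lactate dehydrogenase (LDH), film, wash, measure transepithelial resistance, and run resazurin. Fix some inserts for histology. Viability is 100 × (sample − blank)/(vehicle − blank), with vehicle controls from the same cow and run.

Call an insert destroyed when low viability is backed by high LDH, barrier collapse or cell loss. Drop it from both fits and report it as cytotoxic. No cutoff is validated, and the idea comes from limited airway work, so check 50% against pilot histology before locking it.

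Keep low active areas from survivors, since those show ciliary impairment. Use their frequencies only when area exceeds background noise and you can see beating. Finally, refit at 30%, at 70% and without exclusions to see whether your EC50 holds.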